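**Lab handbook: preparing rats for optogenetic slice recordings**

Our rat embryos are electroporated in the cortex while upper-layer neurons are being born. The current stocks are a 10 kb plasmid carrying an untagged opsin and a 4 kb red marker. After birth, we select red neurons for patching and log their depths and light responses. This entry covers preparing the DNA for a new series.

Larger plasmids tend to label later-born, superficial neurons, while smaller ones also mark earlier-born, deeper neurons, probably by penetrating farther from the ventricle.

1. Lengthen the marker plasmid to about 10 kb with neutral DNA, because deep red cells may otherwise lack opsin.
2. Confirm similar supercoiling by running both stocks uncut, because shape also affects mobility.
3. Mix equal molarities to balance copies, remembering that this alone cannot equalize penetration.
4. Check photocurrents across depths in a pilot, because this guidance comes from mice.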